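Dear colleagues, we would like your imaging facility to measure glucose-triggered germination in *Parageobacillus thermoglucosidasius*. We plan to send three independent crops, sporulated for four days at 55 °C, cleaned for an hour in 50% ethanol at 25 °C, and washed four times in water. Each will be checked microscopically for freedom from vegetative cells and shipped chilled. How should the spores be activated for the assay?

Thank you for the details. Most people would ask first about vegetative cells confusing the counts, but your microscope check covers that.

Our concern is that activation ordinarily means heating, which would here be applied to material already processed another way. The components of a specimen tolerate different temperatures, so a standard treatment can change the one being measured while the rest seems fine. Structural biologists meet this with the dye-labelled protein EF-Tu, where even careful freezing can, for reasons unknown, produce a signal mistaken for the protein's compact shape.

For your samples, the treatment would be our usual 30 minutes at 100 °C, and the vulnerable property would be the glucose response. We would report almost no germination, and you might decide that the crops were dead or the strain insensitive.

Your ethanol cleanup will itself activate the spores. Heat alone would also do so, but heating after ethanol reduces four-hour germination to 5% or less, and washing in between doesn't prevent it. The mechanism is unproven.

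Please mark the tubes "ethanol-activated, do not heat-activate". We will incubate them directly at 55 °C with and without 100 mM glucose, and score 100–150 spores at zero and four hours, counting dark and grey ones as germinated. If you prefer heat activation, send spores cleaned only with water.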